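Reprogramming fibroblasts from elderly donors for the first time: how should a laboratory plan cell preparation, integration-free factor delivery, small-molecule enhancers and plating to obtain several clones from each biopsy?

Use Sendai vectors on the earliest passage available, and plan for several times fewer colonies than young donors give, mainly because of senescence.

Grow explants from a 3 to 4 mm punch in DMEM with 15% serum, ideally at 5% oxygen. Test for mycoplasma, freeze backups and transduce by passage 3 to 5, while cells are dividing well. Include a proven fibroblast line as a control.

Transduce two wells per donor, each with about 100,000 to 200,000 cells, at an MOI of 5:5:3 for KOS, MYC and KLF4. On day 7, replate onto laminin-521 or vitronectin at 20,000, 50,000 and 100,000 cells per six-well plate well, with 10 µM Y-27632 overnight. Freeze the leftovers for a second try.

Switch to E7 on day 8, then E8 as colonies emerge. Both already contain ascorbate. Add 0.1 to 0.25 mM sodium butyrate for about the first week after replating, leaving one well untreated in case of toxicity. Avoid the G9a/DNMT1 inhibitor CM272 with Sendai. It can leave you with no colonies, probably because it induces interferon genes that stop the vector replicating.

Allow five weeks, and pick eight to twelve colonies to keep three. Check vector clearance from passage 10 and karyotype every keeper, since older cells carry more abnormalities.

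For stubborn donors, double the MOI and use feeders. Modified mRNA with microRNAs avoids vector clearance but needs repeated transfections, while episomal plasmids with p53 knockdown are cheaper but less efficient. With plasmids, CM272 can raise yield, starting at 200 nM for 48 hours after transfection and titrating to preserve growth.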